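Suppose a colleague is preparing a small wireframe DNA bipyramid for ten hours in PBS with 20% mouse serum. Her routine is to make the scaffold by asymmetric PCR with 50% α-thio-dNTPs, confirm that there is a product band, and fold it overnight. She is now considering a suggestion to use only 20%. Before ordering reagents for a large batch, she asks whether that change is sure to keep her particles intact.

No, it is not sure to, but she should make the change. Her routine checks only synthesis. A 50% mixture yields scaffold that may not fold properly, and at 35% or more the particles can survive serum less well than at 20%. Misfolding is a likely reason, although folded but weaker particles may instead be coming apart in low magnesium.

Replacing 20% of each of the four dNTPs can roughly double the intact fraction at ten hours compared with an unmodified scaffold. Even so, nearly half the particles may be lost, and 20% is not established as an exact optimum.

She should make small batches at 0%, 20% and 35%, gel-purify them, and fold each with a tenfold staple excess. After comparing folding on a gel, she should incubate replicates for ten hours in her serum and in matched nuclease-free buffer, then measure the intact band. She should scale up 20% if it folds well and lasts long enough, going higher only if those particles both fold well and last longer. If no level protects enough, she should try a coating, crosslinking or protected staples.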